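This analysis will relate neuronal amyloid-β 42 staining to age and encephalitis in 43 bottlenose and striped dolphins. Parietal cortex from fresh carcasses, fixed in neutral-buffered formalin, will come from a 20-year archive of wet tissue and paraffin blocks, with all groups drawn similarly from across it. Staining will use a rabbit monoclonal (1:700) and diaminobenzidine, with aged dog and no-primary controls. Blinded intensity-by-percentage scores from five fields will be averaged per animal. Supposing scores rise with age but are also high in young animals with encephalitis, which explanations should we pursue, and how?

Storage deserves consideration first, because prolonged formalin fixation can mask amyloid epitopes. To create this pattern, however, both old and encephalitic animals would need systematically better-preserved tissue. All groups are drawn similarly from across the archive, so storage should mainly add scatter. Plotting scores against time in formalin is a sufficient check.

The identity of the signal also matters. Neuronal lipofuscin accumulates with age and can resemble weak diaminobenzidine staining, while inflamed tissue can carry endogenous peroxidase. Either would be visible in no-primary dolphin sections if strong enough to drive the scores. Those controls cannot exclude binding to amyloid precursor protein, which rises in injured neurons, although a monoclonal specific for the free amyloid-β 42 terminus should recognise little precursor. Its epitope should be confirmed, since the dog control establishes only that staining works.

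With clean controls, the explanations to pursue are biological: gradual accumulation with age, and increased production or reduced clearance associated with encephalitis. These can coexist, so high scores in young, inflamed brains do not undermine the age trend. Model age and encephalitis together, allowing for species, estimate the age slope in unaffected animals, and compare young cases with similarly aged unaffected dolphins. On adjacent sections, test whether staining follows lesion severity, Iba1 and GFAP, and use PCR or immunostaining for morbillivirus, Brucella, Toxoplasma and herpesvirus. Elevation across different infections would favour a general inflammatory response, while restriction to one would suggest an agent-specific process. Precursor staining and a second end-specific antibody would help distinguish an injury-driven rise in precursor from retention of the peptide. The result would support associations with both age and encephalitis, without by itself establishing causation or Alzheimer's disease.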